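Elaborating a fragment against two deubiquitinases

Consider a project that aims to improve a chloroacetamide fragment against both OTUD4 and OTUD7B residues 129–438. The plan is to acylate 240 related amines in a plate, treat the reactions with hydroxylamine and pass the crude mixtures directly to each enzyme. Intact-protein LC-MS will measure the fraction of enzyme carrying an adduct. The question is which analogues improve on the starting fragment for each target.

Data from such a screen arise from protein exposed to an entire reaction mixture, including whatever was added to destroy excess activated ester. Related proteins respond differently to that mixture. With a nominal 100 µM hydroxylamine quench, this OTUD7B construct loses its MS signal, as does ZRANB1 residues 343–692, whereas OTUD4, OTUD5 and OTUD7A retain theirs. The pattern is drawn from practical screening and not from a controlled comparison. One quenched plate would therefore serve OTUD4 but leave OTUD7B unreadable, so the quench must be chosen for each protein.

To prepare the library, mix 20 µL of each amine, at 10 mM in DMSO, with 20 µL of DMSO containing 2 equivalents of N-(chloroacetoxy)succinimide and 3 equivalents of diisopropylethylamine. Reserve wells for DMSO alone and for reagents without amine. After 1 hour, check conversion by LC-MS.

Next, divide the library, controls included, between two plates. Quench the OTUD4 portion as usual, and add no hydroxylamine to the OTUD7B portion. This is the step on which the OTUD7B screen depends.

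Start with 50 µM library and 0.5 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl, and include the parent fragment for each enzyme. Incubate for 24 hours at 4 °C, then acquire intact-protein spectra.

In the unquenched portion, remaining ester can acylate protein amines and may exaggerate labelling. The reagent-only wells show what the reagents do by themselves. Reject every compound that labels more than once, and judge the others against the parent fragment on the same enzyme. Do not compare percentages between the quenched and unquenched screens.

The project should thus produce two separate shortlists, one from quenched material on OTUD4 and one from unquenched material on OTUD7B. Purify the singly labelling analogues that beat the parent on each list, and advance those whose labelling is confirmed.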